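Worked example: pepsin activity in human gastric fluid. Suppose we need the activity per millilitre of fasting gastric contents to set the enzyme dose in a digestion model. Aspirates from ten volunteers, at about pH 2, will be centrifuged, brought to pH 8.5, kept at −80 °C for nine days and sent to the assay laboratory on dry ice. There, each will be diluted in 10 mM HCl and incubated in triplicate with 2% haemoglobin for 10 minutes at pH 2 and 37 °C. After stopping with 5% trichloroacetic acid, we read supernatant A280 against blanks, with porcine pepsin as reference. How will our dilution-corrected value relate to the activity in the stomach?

The calculation assumes that the enzyme reaching the haemoglobin is in the same state as it was in the stomach, so each handling step needs to preserve it.

Frozen storage and shipping could cost some activity. However, nine days at −80 °C followed by dry ice is gentle treatment, and any loss from a single freeze and thaw should be modest. It would be unlikely to change the dose substantially.

The adjustment to pH 8.5 is far more serious. Pepsin is an acidic protein whose folded form becomes unstable around neutrality. Above roughly pH 7 to 8 it denatures rapidly and essentially irreversibly, and at pH 8.5 this takes seconds to minutes, so the damage is done before the sample freezes. Dilution in 10 mM HCl restores the right assay pH but does not refold the enzyme. Pepsinogen does tolerate mild alkali and would activate on reacidification, but in gastric contents at pH 2 almost all of it has already been converted to pepsin, leaving little reserve. The porcine reference, which never sees the alkaline step, will behave normally and give no warning.

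The dilution-corrected value will therefore grossly underestimate activity in the stomach, with A280 readings probably at or near the blanks. No correction factor can recover the original activity, and using the result would severely underdose the digestion model. The alkaline step should be omitted. Aspirates should be kept on ice, centrifuged cold and either assayed promptly or frozen in aliquots while still acidic, preferably at about pH 4 to 5 to limit self-digestion, with any added volume recorded. Assaying one aliquot fresh will establish storage recovery. If another analyte requires pH 8.5, it needs a separate aliquot, and any samples already made alkaline will have to be collected again.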